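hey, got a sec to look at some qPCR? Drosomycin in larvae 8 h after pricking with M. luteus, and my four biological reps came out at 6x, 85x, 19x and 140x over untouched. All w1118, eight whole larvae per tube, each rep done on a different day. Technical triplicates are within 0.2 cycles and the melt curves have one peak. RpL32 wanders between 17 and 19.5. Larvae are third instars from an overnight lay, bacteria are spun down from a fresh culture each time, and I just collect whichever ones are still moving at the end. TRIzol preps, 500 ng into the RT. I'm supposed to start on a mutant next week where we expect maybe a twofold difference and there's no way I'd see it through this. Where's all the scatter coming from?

My best bet is the bacterial dose changing from day to day, especially if you're dipping into a pellet without setting its density. Grow the culture for the same time, resuspend to a fixed OD600 (100 to 200 is usual, read on a dilution), mix often and dip before every larva. To check delivery, rinse, homogenise and plate five larvae individually straight after pricking.

Next is the denominator. Untouched Drosomycin is low and erratic, so three cycles of baseline drift changes your answer eightfold. You can test this today by listing Drs Ct minus RpL32 Ct separately for infected and untouched samples. If the infected values agree and the controls jump around, report expression relative to RpL32 and drop the fold induction. If the infected values scatter, look to dose and staging.

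An overnight lay spreads ages over about 16 hours, and ecdysone alters immune responsiveness through the third instar. Use a 4 h lay at fixed density, and prick at the same age, early enough that they're still feeding at harvest. Collect live larvae with a melanised wound and record deaths, since movement alone lets missed pricks through. Drosomycin is also still rising at 8 h, so keep the timing tight.

The qPCR itself looks fine. The RpL32 drift probably reflects RNA quality or RT efficiency and should mostly normalise out, but redo all the RTs together with DNase treatment and no-RT controls. Drs has no intron, so genomic DNA can inflate your baseline.

Next week, prick the mutant and a background-matched control side by side from one suspension, alternating between them, with three tubes per genotype on each of at least four days. Analyse delta Ct with day as a blocking factor, so shared daily swings cancel. Try three or four w1118 tubes on one day first. A standard deviation around half a cycle makes twofold detectable. If it's nearer a full cycle, pool 15 to 20 larvae and add replicates.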